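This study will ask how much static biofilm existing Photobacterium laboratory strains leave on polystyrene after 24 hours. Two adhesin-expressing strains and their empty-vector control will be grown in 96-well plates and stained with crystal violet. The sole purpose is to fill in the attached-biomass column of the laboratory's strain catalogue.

A hasty result would count dye held by bare plastic as biofilm, or treat neighbouring wells as independent experiments. Blanks and separately grown cultures will prevent those errors.

A different mistake arises when negative staining and settling are taken to mean that a surface protein does nothing. Two adhesins that register in neither test are known to slow pellet dispersal in a strain of P. damselae, so that broad conclusion would require rolling centrifuged pellets and following their supernatant density. This study records only biomass attached to polystyrene. Crystal violet measures that property, and no pellet result could change the entry.

The work will proceed as follows.

1. Cultures will be diluted to the same starting OD600 in the same medium. Each strain will occupy six wells of 100 µL, alongside medium-only blanks and a known biofilm former.
2. Plates will stand for 24 hours at the usual growth temperature, with the outer wells filled with sterile water to limit evaporation.
3. Culture OD600 will be recorded to reveal growth differences. Wells will then be emptied and gently rinsed three times with saline.
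4. Each well will receive 125 µL of 0.1% crystal violet for 15 minutes before being rinsed and dried.
5. Bound dye will be dissolved in 150 µL of 30% acetic acid and read at 590 nm.
6. The mean blank will be subtracted, and wells will be averaged to give one value per strain in each of three independent experiments.
7. Strains will be compared by one-way ANOVA, with differences from the vector control reported with confidence intervals.

Provided the positive control stains, a strain indistinguishable from the blanks will be entered as forming no detectable biofilm on polystyrene at 24 hours. The catalogue column will be completed from crystal violet staining alone.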